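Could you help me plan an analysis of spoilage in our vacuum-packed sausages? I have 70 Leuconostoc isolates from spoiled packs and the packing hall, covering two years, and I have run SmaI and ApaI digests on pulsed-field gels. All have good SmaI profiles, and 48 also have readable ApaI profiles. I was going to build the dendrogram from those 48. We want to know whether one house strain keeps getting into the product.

Build it from all 70, using SmaI. In Listeria innocua, whole clones, including dominant residents, can type well with AscI yet fail with ApaI, so a two-profile requirement deletes them. I cannot say that your Leuconostoc behaves likewise, but your house strain could be among the missing 22.

First, cluster the SmaI patterns with Dice similarity and UPGMA, starting at 1.5% position tolerance. Count ApaI failures for each pattern and each gel. Concentration in one pattern across gels suggests a trait of the strain, whereas concentration on one gel suggests a bench problem.

Next, redo the failures once with fresh plugs and an isolate you know ApaI cuts. Provided that control works and the same plugs digest with SmaI, score a second failure as "ApaI non-typeable" and use it alongside the SmaI pattern to name the type. Keep untested isolates distinct.

Then look for types found in both hall and packs over a preset span, say six months. Sequence genomes from representatives of any one-enzyme group, and consider whether ingredients could be reintroducing it.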